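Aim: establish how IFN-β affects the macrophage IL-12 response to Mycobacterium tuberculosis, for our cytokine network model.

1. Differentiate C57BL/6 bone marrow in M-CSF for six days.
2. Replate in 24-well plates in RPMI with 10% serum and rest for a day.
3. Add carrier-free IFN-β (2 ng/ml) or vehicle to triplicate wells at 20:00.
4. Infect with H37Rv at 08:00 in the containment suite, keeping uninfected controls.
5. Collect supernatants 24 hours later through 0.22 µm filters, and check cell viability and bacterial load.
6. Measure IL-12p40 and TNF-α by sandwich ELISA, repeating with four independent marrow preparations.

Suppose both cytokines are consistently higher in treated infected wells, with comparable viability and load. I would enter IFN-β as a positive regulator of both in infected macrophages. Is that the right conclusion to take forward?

Higher cytokine concentrations could arise from more surviving macrophages or a greater bacterial stimulus, but comparable viability and load make both explanations unlikely. Carrier-free protein removes one source of contaminating stimuli, and uninfected controls would reveal substantial induction by the preparation alone. Filtration may lose some cytokine, but should affect both arms similarly. The increase would therefore probably be real.

Its meaning depends on the schedule. Adding IFN-β at 20:00 and infecting at 08:00 gives the cells twelve hours of exposure before they meet bacteria. That is long enough to raise STAT1, interferon regulatory factors and microbial sensing capacity, leaving the macrophages primed to respond more strongly. It also induces feedback inhibitors such as SOCS1 and USP18, so any IFN-β remaining in the medium may signal weakly during infection.

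In an infected macrophage, the cell's own IFN-β arrives after bacterial recognition. At that stage it can amplify IL-10 production, which suppresses both IL-12p40 and TNF-α. The same cytokine could thus increase these outputs when given beforehand and reduce them when given during infection. Four marrow preparations would establish that priming is reproducible, but could not show that its direction holds at other times. A lesser limitation is that p40 also occurs alone and in IL-23, although this is harmless if the model entry names the subunit measured.

The result should be carried forward only as evidence that twelve hours of IFN-β pretreatment enhances subsequent IL-12p40 and TNF-α release. Before assigning a general positive sign, make one change by comparing pretreatment with the same dose added at infection and a few hours afterwards, each with a matched vehicle. If the direction reverses, the model needs separate priming and post-infection effects. Reversal is not certain, but it is plausible enough that an unconditional positive entry carries a substantial risk of being wrong.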